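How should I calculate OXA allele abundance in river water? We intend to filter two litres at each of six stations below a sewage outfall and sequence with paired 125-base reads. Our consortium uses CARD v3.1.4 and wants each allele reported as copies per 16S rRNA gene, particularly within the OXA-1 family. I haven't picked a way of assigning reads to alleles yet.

Unequal library sizes are what most people ask about, but depth cancels out of your ratio to 16S.

The weak point is the assumption that each row in a reference list represents a separate thing. If some rows are merely excerpts of another, they compete for the same observations. Each gets a share, and none shows the real quantity.

In CARD v3.1.4, OXA-33 and OXA-140 are excerpts of this kind, identical to OXA-4 throughout their lengths. Should your river carry OXA-4, a simple best-match count would show several less abundant alleles. The largest might hold only about half the signal, and OXA-4 itself could look negligible. Demanding 100% identity won't help, since the competing matches are all perfect.

Settle the gene's identity before you count it. Search with tied best hits retained, and note what fraction are ambiguous. Align the references that attract reads against the rest of their family, and fold each wholly contained entry into its longer allele, keeping every candidate if there are several. Those two partial entries lead to OXA-4, so don't default to OXA-1 because the family bears its name.

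Confirm the candidate by assembling each station and checking that the complete gene distinguishes it. Reads mapped back should cover it evenly and agree at the diagnostic positions. Then count each read once against the full-length gene. For OXA-4, copies per 16S rRNA gene equal (gene reads / 831) / (16S reads / 16S length).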